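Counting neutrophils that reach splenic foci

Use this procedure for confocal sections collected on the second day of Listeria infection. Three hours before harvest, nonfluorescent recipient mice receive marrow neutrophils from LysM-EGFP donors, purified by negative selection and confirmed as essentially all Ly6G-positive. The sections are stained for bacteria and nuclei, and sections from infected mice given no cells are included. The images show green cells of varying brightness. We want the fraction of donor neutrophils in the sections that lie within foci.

LysM-EGFP brightness reflects lysozyme promoter activity, which can shift as cells mature or become activated. This causes trouble when neutrophils and monocytes both carry the reporter and intensity is used to tell them apart. In established splenic Listeria infection their levels can largely coincide, so a resting cutoff mixes them.

Here, only the purified donor neutrophils carry EGFP. Host monocytes have no reporter, however activated they become. Count green cells as donor neutrophils in the ordinary way.

1. Sample sections at regular intervals from a random starting point, and choose fields without viewing the green channel. This prevents a preference for areas rich in donor cells.
2. Image all samples with the same settings, so that the chance of detecting a cell is comparable between animals.
3. Set the detection threshold using infected mice that received no cells. Inflamed spleen has its own autofluorescence, and these sections show how much to exclude.
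4. Outline foci from the bacterial stain with the green channel hidden. Apply one boundary rule throughout, so that donor cell positions cannot influence the outlines.
5. Count every nucleated green cell above background, whether bright or dim. Their identity was established before transfer, so there is no reason to subdivide them by intensity.
6. For each recipient, divide the number of green cells inside foci by the total number of green cells counted. Also record the fraction of sampled area occupied by foci, since larger lesions contain more cells by chance.
7. Summarize the results with one value per recipient, because sections from the same spleen are not independent replicates.

Report the result as the fraction of detected donor neutrophils lying within foci three hours after transfer. The sections need no further lineage stain.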